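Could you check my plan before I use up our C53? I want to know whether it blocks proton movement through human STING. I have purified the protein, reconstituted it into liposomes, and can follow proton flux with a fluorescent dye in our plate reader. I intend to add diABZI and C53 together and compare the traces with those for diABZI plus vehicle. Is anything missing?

Go ahead and add them together. Timing matters in cells, where co-treatment can trap STING before the Golgi while TBK1 still becomes phosphorylated, so a lost response need not reflect channel block. Labs differ on that effect, so check it by imaging if you move into cells. Your protein is already in liposomes and has no trafficking step to interrupt. Match the solvent across wells, include protein-free liposomes with and without C53, and compare initial rates after subtracting that background. Slower flux with C53 supports inhibition of proton transport through STING.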